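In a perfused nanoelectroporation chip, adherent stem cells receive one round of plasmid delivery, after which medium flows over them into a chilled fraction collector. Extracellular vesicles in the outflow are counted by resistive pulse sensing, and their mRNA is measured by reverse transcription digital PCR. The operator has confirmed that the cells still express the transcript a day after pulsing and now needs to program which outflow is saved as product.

Most operators would first send the early outflow to waste and save the fractions richest in particles. Yet poration stimulates particle release even without plasmid, so counts cannot locate the cargo. Vesicle mRNA may be highest at around 8 hours, together with cellular mRNA and some 4 hours before release is greatest. It may then decline steeply while the cells still look productive.

Program a pilot run to save consecutive 4-hour fractions from the pulse through 32 hours, allowing for transit time in the tubing. Run buffer-pulsed and unpulsed chips too. Purify small vesicles by size exclusion, treat the RNA with DNase, and check the assay with synthetic mRNA standards and controls lacking reverse transcriptase.

Convert concentrations into total copies, M, and particles, N, per fraction. Add fractions in order, calculating yield, ΣM, and pooled loading, ΣM/ΣN. Switch to waste where yield levels off while particles keep accumulating. Because the approximate timings have a narrow evidence base, use this chip's own cutoff. Finally, confirm that the pool carries full-length, translatable mRNA.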